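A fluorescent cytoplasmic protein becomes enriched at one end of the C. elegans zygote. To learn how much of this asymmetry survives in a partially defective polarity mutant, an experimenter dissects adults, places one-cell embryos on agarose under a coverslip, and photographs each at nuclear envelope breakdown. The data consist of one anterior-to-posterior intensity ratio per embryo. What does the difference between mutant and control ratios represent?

Write each ratio as R = G + C + noise, where G is the undisturbed value and C is the effect of coverslip compression. Wild type generally has C near zero, but weak mutants compressed while establishing polarity may not. Subtracting genotypes therefore leaves C behind, despite identical mounting.

To minimize C, let polarization happen in the uterus. In every genotype, accept only zygotes whose maternal pronucleus had begun migrating when the coverslip landed. Two visible pronuclei do not establish this.

Support comes from one par-1 mutant, so check yours by comparing early and late mounts imaged at the same stage.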